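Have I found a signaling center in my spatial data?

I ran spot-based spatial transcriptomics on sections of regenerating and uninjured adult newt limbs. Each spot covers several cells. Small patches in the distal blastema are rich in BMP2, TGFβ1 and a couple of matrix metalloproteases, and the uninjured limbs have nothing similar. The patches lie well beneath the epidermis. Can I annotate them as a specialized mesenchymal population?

Patches like these can form when erythrocytes clump in distal blastema vessels. In newts those cells keep their nuclei and carry the transcripts you list. Each spot is a tiny bulk sample, so one covering a packed vessel can light up while the surrounding mesenchyme is unchanged.

Before annotating, do in situ hybridization on adjacent sections. Identify vessel walls and erythrocytes, then ask whether the positive cells sit inside a lumen. DAPI alone won't distinguish them from mesenchyme, and you need negative controls for autofluorescence. Antibodies are less useful for finding the source, since secreted proteins move.

Also run RT-qPCR on whole blood alongside both tissues. If blood is positive, repeat on purified erythrocytes, checking purity under the microscope and including reactions without reverse transcriptase. Overlaying adult globin on your map gives a quick hint, though it is no validated test.

Labs have had mixed results on this, so let your own sections decide. Meanwhile, list both erythrocytes and resident cells as candidates. If it is blood, keep those spots, because the contribution could be functional.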